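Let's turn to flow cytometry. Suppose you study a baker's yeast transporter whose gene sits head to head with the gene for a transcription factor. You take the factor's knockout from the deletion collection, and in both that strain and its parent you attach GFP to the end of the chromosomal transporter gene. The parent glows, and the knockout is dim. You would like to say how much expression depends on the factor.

Before you answer, ask which DNA is actually gone. The collection's builders used the gene boundaries accepted at the time, and their deletion may include the transporter's promoter or even its first codons. Those cells could be dim even if the factor did nothing. Counting another million of them would only make the wrong answer more precise.

So look up the construction primers and place their homology arms on the parent genome. Everything between the arms was replaced. If you can't find the primers, sequence both ends of the cassette. Then lay that interval over today's annotation, reading both strands.

If it cuts into the transporter or its control region, you effectively have a double mutant, and removing the marker won't help. Make a smaller deletion inside the factor's coding sequence, and sequence the junctions. When you don't know where the promoter ends, make two, one starting just after the start codon and one farther in. Agreement supports regulation, while disagreement suggests a local effect or leftover factor function.

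Finally, add back the factor alone on a plasmid. A clean knockout should brighten again.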